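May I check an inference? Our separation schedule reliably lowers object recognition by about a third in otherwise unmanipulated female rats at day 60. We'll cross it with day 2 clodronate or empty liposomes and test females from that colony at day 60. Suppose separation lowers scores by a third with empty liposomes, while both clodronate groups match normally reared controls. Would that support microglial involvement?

One might fear that depletion itself damages memory, but your normally reared clodronate rats would be performing normally.

The design does rely on controls that receive a potentially active treatment. That can mislead when an insult only causes harm alongside a second challenge. Since empty liposomes can alter newborn microglia, clodronate might in some experiments prevent a deficit that the injection helped bring about.

For that to explain your result, separation would have to do less harm without the injection. Yet it already produces the same loss in unmanipulated rats of the same colony, sex and testing age. There would be no excess deficit for the liposomes to explain.

Go ahead with your four groups, and report the rearing by treatment interaction with its confidence interval. With depletion confirmed as usual, a clear interaction would support microglial involvement in the effect of separation.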